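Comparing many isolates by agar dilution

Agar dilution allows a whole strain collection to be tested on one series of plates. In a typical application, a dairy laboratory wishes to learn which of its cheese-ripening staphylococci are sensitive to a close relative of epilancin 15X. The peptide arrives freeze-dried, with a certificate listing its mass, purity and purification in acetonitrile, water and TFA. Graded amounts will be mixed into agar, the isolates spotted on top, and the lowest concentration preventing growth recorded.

Every plate inherits the condition of the peptide stock, so the most important work precedes pouring. Strongly cationic peptides purified this way are trifluoroacetate salts. For epilancins, that form can give misleadingly high endpoints even when the anion is too scarce to influence growth directly. An entire collection may therefore appear less sensitive than it is. Allowing for the counterions, which add roughly 30% to the peptide's mass, corrects only the weighing.

The remedy is to replace them with chloride. Dissolve the material in 2 mM HCl, using about 3 mL per mg for a 3 kDa peptide with eight basic groups. Freeze it in liquid nitrogen and dry it overnight on a lyophilizer. A minimum of three passes is needed, so allow four to five days. Sterile water is added after the last pass, and the agar is dosed according to a fresh concentration measurement.

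Support for this practice comes from epilancin 15X, and unrelated peptides may gain nothing. For a new relative, pour replicate, equimolar plates with each salt and look for a consistent shift exceeding one twofold step.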